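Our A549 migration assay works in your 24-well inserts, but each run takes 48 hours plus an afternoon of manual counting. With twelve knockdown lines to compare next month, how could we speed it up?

I would replace manual counting with a fluorescence readout and shorten the run to overnight. A549 cells usually give a measurable signal in 16 to 24 hours, which also reduces the influence of growth differences between knockdowns.

Run one pilot with your control line first. Coat the membrane undersides with 10 µg/mL collagen I or fibronectin, starve the cells overnight in 0.5% serum, and seed 50,000 or 100,000 per insert in serum-free medium over 10% serum. Compare 8, 16 and 24 hours, and choose the earliest point well above the no-attractant background while the signal is still rising.

If a knockdown targets an adhesion molecule or changes clumping, pilot it beside the control at 20,000 and 200,000 cells for the same time, since crowded, sticky cells can hold each other on top and look slow. If the knockdown-to-control ratio shifts with density, report both and use the sparse result for individual motility.

The cheapest fast readout is to swab, fix, stain with 1 µg/mL DAPI and photograph five set positions per insert. A Fiji macro using thresholding, watershed and Analyze Particles will count the whole folder in minutes. Check it against a few manual counts, then keep the settings fixed.

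If you have a fluorescence plate reader, you can skip imaging. Rinse the inserts, transfer them to cell dissociation solution containing about 2 µM calcein AM for an hour at 37°C, and read the cells released from the underside in a black plate at about 485 nm excitation and 520 nm emission. Make a standard curve for each line, because knockdowns can change cell size and dye loading.

Twelve lines plus a control in triplicate take 39 inserts, so two plates hold everything with room for background wells. Put the control on both plates, repeat on three separate days, and seed a parallel plate to check growth. Preparing all suspensions at one concentration before loading keeps start times close.

For recurring screens, 96-well insert plates with 8 µm pores save more handling, though you would need to reoptimize seeding. Light-blocking membranes are better if you want time courses without swabbing and have a bottom-reading instrument. For a single comparison next month, I would keep the inserts that already work.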